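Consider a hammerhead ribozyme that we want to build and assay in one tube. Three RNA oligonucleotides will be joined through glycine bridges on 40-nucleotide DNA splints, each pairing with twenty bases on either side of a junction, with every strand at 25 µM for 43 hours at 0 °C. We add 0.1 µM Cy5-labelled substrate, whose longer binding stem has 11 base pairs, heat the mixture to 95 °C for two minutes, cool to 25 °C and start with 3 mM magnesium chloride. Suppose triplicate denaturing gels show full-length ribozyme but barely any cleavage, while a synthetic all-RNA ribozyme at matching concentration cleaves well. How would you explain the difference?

My first thought is that the glycine bridges could distort the catalytic fold, but the two reactions also differ in what else is in the tube. Nothing has removed the splints. Each is present at 25 µM, at least equal to the ribozyme and 250 times the substrate, and each can form 40 base pairs with the joined product.

Heating separates those strands only briefly. On cooling, I expect the splints to rebind well before the substrate's 11-pair stem or the ribozyme's short helices become stable. Even counting each splint as two 20-pair segments interrupted by a bridge, the duplexes should be essentially permanent at 25 °C. Together they cover up to 80 nucleotides, which is most or all of a hammerhead. Unligated fragments will take up some splint, but ligated product binds it at least as well, so little should escape. A denaturing gel can conceal this by separating the strands.

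I also wonder whether the 95 °C step hydrolyses the glycine esters. Some loss is plausible, but with micromolar product and only 0.1 µM substrate it would have to be nearly complete, which does not fit full-length ribozyme persisting in the assayed mixture.

My likeliest explanation is therefore that the splints sequester the ribozyme, and the result says little about whether glycine bridges impair catalysis. I would digest the splints with DNase or gel-purify the product under mild conditions, then repeat the comparison at matched concentrations. I would also anneal the all-RNA ribozyme with 25 µM of each splint, expecting its cleavage to collapse too.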